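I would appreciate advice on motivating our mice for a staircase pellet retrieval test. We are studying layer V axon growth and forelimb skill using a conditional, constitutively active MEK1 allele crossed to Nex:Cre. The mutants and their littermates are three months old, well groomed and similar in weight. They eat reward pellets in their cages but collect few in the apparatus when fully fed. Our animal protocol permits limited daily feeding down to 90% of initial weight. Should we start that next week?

Go ahead with limited daily feeding as approved, applying it equally to both genotypes and recording weight and body condition each day.

I would advise differently if Rbp4:Cre were activating this allele. That driver also recombines in liver, producing mice with enlarged livers that may not survive mild restriction and should fast for just 2-4 hours before brief testing. You are using Nex:Cre, which targets excitatory forebrain neurons and leaves the allele off in liver. Keep your normal session length and compare pellets retrieved across days as usual.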